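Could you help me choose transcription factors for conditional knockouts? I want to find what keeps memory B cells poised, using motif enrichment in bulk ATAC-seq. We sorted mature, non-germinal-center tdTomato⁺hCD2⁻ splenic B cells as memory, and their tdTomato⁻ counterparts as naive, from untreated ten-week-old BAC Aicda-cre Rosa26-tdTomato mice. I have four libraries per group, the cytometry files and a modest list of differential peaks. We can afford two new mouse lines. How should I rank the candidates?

Before ranking anything, establish whether your memory libraries came from memory cells. This driver can fire during B cell development without detectable hCD2, leaving naive cells permanently red. Gating out transitional cells leaves their mature descendants, which may dominate your sample and dilute real memory peaks. The extent differs among laboratories, so start by measuring it.

1. In each mouse, find the tdTomato⁺ fraction of T2 cells (b) and of mature non-germinal-center cells (f). Use your existing files if they resolve T2 cells, or stain age-matched animals. The ratio b/f approximates the developmental share, provided labeling is stable and survival is equal. A value near one means you largely compared naive cells with naive cells and should sort again. Cre-negative controls cannot answer this.

2. For the new sort, take live singlets that are dump⁻CD19⁺B220⁺CD138⁻. Put CD3 in the dump, since some T cells are labeled. Continue through CD93⁻CD43⁻, CD38⁺GL7⁻ and tdTomato⁺hCD2⁻. This is only the parent population.

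3. Collect IgM⁻IgD⁻ cells from it as switched memory, preferably with positive IgG or IgA staining. This requirement will change your libraries most.

4. If unswitched memory matters, remove marginal zone cells and collect IgM⁺ cells expressing CD73, CD80 or PD-L2 in another tube. State that memory lacking these markers is missed.

5. Make up any shortfall by pooling mice within each replicate, without loosening the gates. You could also immunize, wait at least four weeks and include an antigen probe.

6. Sequence the JH4 intron from each sorted fraction, unlabeled naive cells and germinal center cells. Compare the proportion of mutated sequences, because a few heavily mutated ones can lift the mean. This demonstrates enrichment but cannot establish purity.

7. Repeat the differential peak and motif analyses for each memory subset against naive cells. Favor factors that are expressed in that subset and whose motif signal holds across replicates, and only then order the mice.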